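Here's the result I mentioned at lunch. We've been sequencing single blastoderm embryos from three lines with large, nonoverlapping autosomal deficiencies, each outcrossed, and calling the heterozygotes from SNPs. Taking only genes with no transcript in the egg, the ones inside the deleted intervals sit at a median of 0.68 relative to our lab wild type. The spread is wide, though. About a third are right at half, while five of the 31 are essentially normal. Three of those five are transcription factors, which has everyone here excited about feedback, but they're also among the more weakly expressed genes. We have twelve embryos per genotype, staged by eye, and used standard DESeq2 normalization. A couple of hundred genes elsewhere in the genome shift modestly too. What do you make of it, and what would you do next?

My best bet is that most genes follow dose, with some modest buffering, but feedback isn't established. Weak genes give noisy ratios, and expression filters can favor those that read high. Staging also matters, because zygotic transcripts can rise severalfold within cycle 14. The remaining allele comes from the outcross parent and may simply be stronger than your lab wild type's. Finally, if the mothers carried the deficiencies, altered eggs could raise even zygotic expression, exaggerating compensation. Stage, background and maternal genotype could explain the shifts elsewhere too.

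First, restage the embryos from their transcriptomes, excluding deleted genes, and refit with stage and sex as covariates. DESeq2 normalization should be fine. Check whether the five genes' confidence intervals exclude 0.5, using nondeficiency siblings as controls if you sequenced them.

Test the survivors in a matched background with intronic smFISH. Transcriptional compensation predicts more output per remaining allele. Your deficiencies may have no maternal effect, but cross both ways to check, and estimate compensation using deficiency fathers, against controls with the same maternal genotype.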